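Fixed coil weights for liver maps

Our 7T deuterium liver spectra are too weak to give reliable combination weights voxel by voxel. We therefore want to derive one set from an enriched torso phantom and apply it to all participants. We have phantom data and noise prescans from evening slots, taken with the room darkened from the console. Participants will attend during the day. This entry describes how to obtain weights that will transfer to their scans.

1. Have facilities label the magnet room lighting breaker, possibly in the technical room, and approve its use. Oxygen monitoring, ventilation, intercom and emergency lighting must stay available.
2. With the phantom loaded and RF door shut, repeatedly record transmit-free noise with lights on, console-off and breaker-off, at fixed gain and bandwidth. **Breaker-off is the reference**, because drivers may stay powered and contaminate both other states equally.
3. Compare channel standard deviations, spectra and covariance C. The weights are proportional to C⁻¹s, where s holds the channel sensitivities, so shared interference alters them.
4. Unless console-off matches the reference, reacquire the calibration with the breaker off. Darkness alone does not validate the evening data.
5. Use that same state for participants and prescans, since transferring weights assumes similar covariance. Warn participants, confirm that you can monitor them, and restore power before bringing them out.
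6. Check each prescan against a comparably loaded reference. Excess noise calls for checking other equipment and the door seal.
7. Retest after lighting work. The evidence comes from one site, and our benefit may differ.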